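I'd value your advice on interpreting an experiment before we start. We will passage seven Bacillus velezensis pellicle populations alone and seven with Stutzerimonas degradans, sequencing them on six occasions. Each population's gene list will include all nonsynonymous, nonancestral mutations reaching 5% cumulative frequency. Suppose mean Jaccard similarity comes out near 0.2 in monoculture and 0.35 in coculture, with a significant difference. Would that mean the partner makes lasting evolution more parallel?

That reading would treat every listed gene as a lasting change. Mutations detected only once can pass your cutoff, and those in unshared genes enlarge the Jaccard union but not the intersection. In this system, removing them raises similarity in both treatments and leaves the difference no longer significant. They probably make up more of the monoculture lists, although a real difference may remain.

Build a second set of lists from mutations detected on at least two occasions, including fluctuating ones. Calculate both treatment gaps, and test each by permuting labels among whole populations. Tabulate each population's share of transient-only genes and their recurrence in other replicates against treatment, depth and batch. Also try restoring high-frequency mutations first seen in the last sample.

If your 0.15 gap falls towards zero, it depended on transients. If it stays near 0.15 but loses significance, suspect lower precision. If it holds, transients are not the sole cause.

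Report both results. Claim greater lasting parallelism only if the persistent lists support it, and attribute it to the whole coculture setup, including mixed DNA and two-genome mapping.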